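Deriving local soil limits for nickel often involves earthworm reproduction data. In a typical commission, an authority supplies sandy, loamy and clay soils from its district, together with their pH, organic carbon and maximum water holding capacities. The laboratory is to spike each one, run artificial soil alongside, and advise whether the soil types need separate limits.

Defensible limits require equal matric potential during testing. The conventional 40–60% of capacity can leave clay too dry for breeding, confounding drought with toxicity. Measure each soil's water retention curve at test packing, and wet it to the suction of artificial soil at 55% of capacity, approximately pF 1.6 (−40 hPa). Natural soils may need 65–80%. Lacking curves, begin at 70%, or 75% for fine soils, and adjust by tensiometer. Because evidence for this target is sparse, verify comparable control reproduction before deriving limits.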